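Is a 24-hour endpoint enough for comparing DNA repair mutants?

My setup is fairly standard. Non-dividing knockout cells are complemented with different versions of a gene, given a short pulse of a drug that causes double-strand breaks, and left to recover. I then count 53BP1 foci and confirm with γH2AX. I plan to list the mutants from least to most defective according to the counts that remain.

The time point is reasonable, but the list needs a physical measure of breaks. Your two stains share a pathway and can both clear in one mutant despite unfinished repair, while persisting in another. The worse mutant then looks better.

Run neutral comets on every line, including wild type, empty vector and particularly anything that appears repaired. Take untreated, washout and 24-hour samples with vehicle controls, matching the dose used for staining. Score apoptotic-looking cells apart from the rest.

Across at least three independent experiments, subtract control from treated mean tail moment. The 24-hour difference sets the rank, with ties allowed, and its ratio to the washout difference gives the fraction left.

To resolve conflicts, fuse recovered cells with mitotic cells at about 5:1 in 50% polyethylene glycol, incubate with demecolcine for one hour at 37 °C, and count fragments above untreated levels on Giemsa-stained spreads.

Reversals have only narrow documentation, so foci may prove valid for your lines. Also remember that absent tails cannot exclude damage below comet sensitivity.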